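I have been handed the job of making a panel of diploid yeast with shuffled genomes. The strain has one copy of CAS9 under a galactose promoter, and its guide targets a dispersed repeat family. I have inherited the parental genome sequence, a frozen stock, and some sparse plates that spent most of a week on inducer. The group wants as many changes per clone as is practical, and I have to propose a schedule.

My instinct is to induce for longer, but that only helps if the survivors keep cutting. Would they? Breaks at repeats greatly increase loss of heterozygosity and aneuploidy, and either can remove a lone CAS9 copy. A cell probably picks up a few changes, loses the gene and settles down, while its neighbors cut themselves to death. Spontaneous loss rates would tell me little about that.

So I expect most colonies on the old plates to lack CAS9 and still be useful. I will genotype them, keep the negatives, and list the event that removed the gene separately because survival selected it.

For new material, I will give three hours of galactose and switch to glucose. Either route should average about three alterations per clone before counting aneuploidy, but the pulse spares most cells, whereas days of induction spare roughly one per thousand.

I cannot promise those numbers in this background, and the timing of the loss is only inferred. I will cure the guide plasmid and sequence some clones from each route before scaling up.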